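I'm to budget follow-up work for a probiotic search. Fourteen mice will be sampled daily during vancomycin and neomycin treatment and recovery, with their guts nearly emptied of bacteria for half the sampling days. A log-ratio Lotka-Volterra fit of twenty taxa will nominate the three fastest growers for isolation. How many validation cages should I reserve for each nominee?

Before counting cages, I should think about how the nominees get picked. The model takes something for granted, a steady community size, that the treatment will overturn. When a fit can't revise a premise, it revises its estimates instead. The same can happen in the dating of range expansions: allow only one where there were two, and the date follows the stronger genetic signal while the fit still looks acceptable.

My first guess would be damaged interactions, since only they are multiplied by load. But the small body of mouse evidence has interactions lasting fairly well, antibiotic effects lasting best, and growth rates liable to lose any agreement with an absolute fit. Probably the intercept takes in what was left out. So we would be selecting on the least dependable coefficient, and no number of cages would recover a good candidate we had discarded.

I'll budget first for qPCR on weighed pellets, then take the variance of the totals after dividing by their mean. Half nearly empty and half full gives roughly 1, which is the warning level. If that is confirmed, I'll drop the log-ratio ranking, draw a provisional shortlist from an absolute ridge fit, and only then allocate cages.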